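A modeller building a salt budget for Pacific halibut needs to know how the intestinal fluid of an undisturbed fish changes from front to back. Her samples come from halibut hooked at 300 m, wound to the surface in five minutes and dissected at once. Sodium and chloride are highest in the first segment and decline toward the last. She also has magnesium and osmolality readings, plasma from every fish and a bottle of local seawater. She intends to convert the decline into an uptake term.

Start with what enters the sample tube. At rest, intestinal fluid has about the osmolality of plasma, with much less NaCl and more Mg²⁺ than seawater. Pulling a fish upward at around 1 m/s probably drives fresh seawater into that fluid, and this requires no swim bladder.

Let R be an ion's resting concentration, S its seawater concentration and f the fraction of the sample that entered during ascent. Simple mixing gives the deck concentration:

D = (1 − f)R + fS = R + f(S − R).

For Na⁺ and Cl⁻, S exceeds R, so readings rise. For Mg²⁺, they fall. Now suppose R is uniform along the intestine. Then:

D(front) − D(back) = [f(front) − f(back)](S − R).

Water enters from the front, so sodium declines rearward even with no resting gradient. Because S − R is roughly 400 mM, a difference of one tenth in f mimics about 40 mM of uptake.

D alone cannot separate f from R. The modeller must therefore measure R in recovered fish.

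1. Place most new fish directly in aerated seawater at bottom temperature, and sample the others on deck for comparison.
2. Hold them quietly, sampling at intervals from about nine days to several weeks. The minimum is unknown, so check that values level off.
3. Withhold food and handling for at least the last four days. Record gut contents in both groups, since feeding differs too.
4. Draw blood, euthanise, collect segments separately and remove solids, identically in both groups.
5. Test group, segment and their interaction, with fish as a random effect. A gradient confined to deck fish points to capture.
6. Estimate f = (D − R)/(S − R) from Na⁺ as a rough check. Low Mg²⁺ and an anterior osmolality around 100 mOsm/kg above plasma support intrusion.

The budget should use the recovered values. Holding also changes pressure, so a real depth effect remains possible. If the halibut cannot be kept alive, D can be reported only as a post-capture value.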